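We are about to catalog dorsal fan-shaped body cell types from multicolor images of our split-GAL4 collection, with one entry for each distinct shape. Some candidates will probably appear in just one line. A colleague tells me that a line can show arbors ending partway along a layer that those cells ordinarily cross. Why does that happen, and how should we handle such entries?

The cause is not known. The driver might harm the cells, or the arbors might be intact and only partly filled by the reporter. Partial arbors are seen in at least one line, and the same types are said to be unshortened elsewhere. Either explanation would make a line a poor guide to extent, and even bright, recurring examples could give you a false catalog entry.

Mark each partial candidate from a single line as putative, with its line and example count. Search your existing images for known layer-spanning types in that line. Measure single-cell arbor width as a fraction of layer width there and in an unrelated line, with a matched reporter and several brains apiece. A shortfall means your candidate could be underestimated too. Normal widths argue against a line-wide problem.

Whatever that shows, or if there are no reference types, seek the candidate in another driver, preferably with the same reporter and different hemidrivers. Failing that, use electron microscopy. Give it a permanent name when its shape is reproduced, and until then have catalog users model both partial and full coverage.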